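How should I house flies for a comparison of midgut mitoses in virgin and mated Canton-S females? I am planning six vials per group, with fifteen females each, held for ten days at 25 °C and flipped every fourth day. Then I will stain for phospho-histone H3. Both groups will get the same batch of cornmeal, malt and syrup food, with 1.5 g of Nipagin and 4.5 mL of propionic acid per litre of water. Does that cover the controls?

Food from one batch does not necessarily stay alike once flies live on it. At one facility using that recipe, vials of virgin Drosophila females repeatedly acquire a mucous film despite the preservatives. The film probably stimulates gut renewal, so it could lift your virgin counts and conceal a rise caused by mating.

Keep several vials of each group for ten days at your planned density, temperature and flipping interval. Look at the surfaces every day and note which group has film. If neither does, keep the recipe.

If you find film, run both groups on the usual food alongside food with 3 g of Nipagin per litre of water, with solvent matched. That dose is usable, though whether it does better is unsettled. Score film and mitoses, treating vials as replicates. To catch effects of the preservative, check survival and egg laying, and compare mitoses in clean mated vials across the foods.

If film persists or side effects appear, try fresh standard food every one or two days and recheck. If film and virgin counts both drop without side effects, switch both groups.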